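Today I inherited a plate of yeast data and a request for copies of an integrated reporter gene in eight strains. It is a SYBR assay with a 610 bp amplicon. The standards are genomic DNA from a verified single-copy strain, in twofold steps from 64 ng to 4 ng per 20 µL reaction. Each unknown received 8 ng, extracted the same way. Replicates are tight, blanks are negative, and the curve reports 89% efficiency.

Even my lowest standard holds 4 ng of genomic DNA, which is 0.2 ng/µL, and the unknowns hold 0.4 ng/µL. Long amplicons can give inflated counts when nearly DNA-free standards, such as dilute plasmid, amplify worse than the samples. All these wells are already well above the 0.05 ng/µL that carrier would supply, so I have no reason to add any. I will fit Cq against log10 input as usual, read off each strain's equivalent mass of single-copy DNA, and divide by 8 ng to estimate reporter copies per genome.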